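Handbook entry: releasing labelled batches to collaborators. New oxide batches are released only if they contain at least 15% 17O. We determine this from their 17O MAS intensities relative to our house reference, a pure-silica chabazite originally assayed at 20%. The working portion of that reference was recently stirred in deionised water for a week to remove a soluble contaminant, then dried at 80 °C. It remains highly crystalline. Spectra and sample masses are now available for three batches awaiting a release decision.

The usual approach is to multiply each intensity ratio by the reference's recorded enrichment, but that value no longer applies after washing. Pure-silica zeolites exchange framework oxygen with liquid water at room temperature, even when they are hydrophobic and show no silanols. A depleted reference makes every batch look richer than it is.

1. Suspend the recorded value. Crystallinity and a normal 29Si spectrum cannot validate it, because Si–O–Si bonds re-form after exchanging their oxygen.

2. Estimate the error to see which decisions are at risk. Use x = x0 + f(xw − x0), where x0 and x are the initial and final 17O fractions, xw is that of the excess water and f is the fraction exchanged. For chabazite stirred for a week, allow for losing up to about half. If f = 0.5, the reference now holds about 10%, and an 8% batch would pass as 16%. This estimate is inferred from limited uptake evidence, so do not use it as a calibration.

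3. Recalibrate the washed portion against a standard of known enrichment that has stayed dry. This step matters most, because every release depends on it. Use dry, weighed powders, identical settings and short flip angles so that intensities are comparable. Multiply the standard's enrichment by the ratio of washed-reference to standard intensity, each normalised per scan and per mole of oxygen.

4. Confirm Si–O–Si labelling by triple-quantum MAS, which excludes mobile water. Check damage separately by 29Si NMR and diffraction, since stirring can also create silanols.

5. Recalculate all three batches with the new value. Allow several percentage points of uncertainty, and hold borderline batches because the measurement cannot establish that they pass.

6. Store the reference dry and log any wetting, since exchange begins within hours. If washing is unavoidable, first test a small portion with the same duration, agitation and drying.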